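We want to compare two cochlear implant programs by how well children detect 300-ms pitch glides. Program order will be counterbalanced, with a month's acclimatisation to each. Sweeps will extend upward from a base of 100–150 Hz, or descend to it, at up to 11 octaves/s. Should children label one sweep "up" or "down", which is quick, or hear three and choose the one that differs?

**Best answer:** The usual objection is that children do better with a familiar program, but you allow the same month to adjust to each.

Look instead at what else changes between your stimuli. A measure that responds to a side property will report it as the thing you were after. Geneticists meet this when they read unequal RNA from the two X chromosomes as cells favouring one copy: samples imbalanced on other chromosomes too, possibly through mixing, exaggerate the preference.

For you, the side property is how high a sweep sits. Listeners lean towards "up" for high sounds, however uninformative roving makes height, and your fastest falls begin around 1,000 Hz or above. Those can be called rises. If one program makes height more prominent, it could lose the comparison while conveying glides equally well.

Take the three-sweep option, and give all three exactly the same frequency range, which largely avoids this bias. The reference comes first, then a copy and a reversal in either order, with levels roved by only ±3 dB. Make sure your rates bracket 2.5 octaves/s, roughly the average threshold for implanted children. Use a broad lapse prior, such as 0 ± 30%, and compare the programs at d′ = 0.77, since higher criteria approach the children's plateau.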